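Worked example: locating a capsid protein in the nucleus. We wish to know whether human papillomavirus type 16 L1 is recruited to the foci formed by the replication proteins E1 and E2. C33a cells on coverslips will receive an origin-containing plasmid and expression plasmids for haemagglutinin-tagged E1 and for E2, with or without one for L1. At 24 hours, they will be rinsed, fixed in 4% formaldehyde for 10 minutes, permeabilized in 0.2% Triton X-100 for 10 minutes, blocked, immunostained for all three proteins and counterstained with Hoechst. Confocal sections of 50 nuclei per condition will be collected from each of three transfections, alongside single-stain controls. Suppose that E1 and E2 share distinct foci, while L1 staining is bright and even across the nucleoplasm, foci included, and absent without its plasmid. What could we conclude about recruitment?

The image records all L1 that survives processing. Rinsing intact cells removes essentially none. Formaldehyde then crosslinks soluble and loosely bound L1 in place along with any held at foci, so the subsequent Triton, blocking and washes cannot separate these pools. Hoechst and the mounting medium should not redistribute fixed protein, and the controls establish signal identity without distinguishing bound from free.

This matters because overexpressed L1 can greatly outnumber the available sites. As a rough illustration, bound L1 adding 10 units to a nucleoplasmic background of 100 would be easily lost in normal variation, especially if dense foci exclude some free protein. Confocal sectioning cannot remove soluble L1 within the same focal volume. Given the bright staining, such masking is quite plausible. Fixation might also hide epitopes inside foci, although successful E1 and E2 staining argues against general inaccessibility.

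The result therefore shows no detectable enrichment of total L1 at foci, but leaves recruitment unresolved. Parallel coverslips should be extracted before fixation, using cold cytoskeletal buffer with about 0.1 to 0.5% Triton for a few minutes. L1 retained selectively at surviving E1/E2 foci, compared with cells lacking E1 and E2, would support recruitment. Its loss would argue against stable association.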